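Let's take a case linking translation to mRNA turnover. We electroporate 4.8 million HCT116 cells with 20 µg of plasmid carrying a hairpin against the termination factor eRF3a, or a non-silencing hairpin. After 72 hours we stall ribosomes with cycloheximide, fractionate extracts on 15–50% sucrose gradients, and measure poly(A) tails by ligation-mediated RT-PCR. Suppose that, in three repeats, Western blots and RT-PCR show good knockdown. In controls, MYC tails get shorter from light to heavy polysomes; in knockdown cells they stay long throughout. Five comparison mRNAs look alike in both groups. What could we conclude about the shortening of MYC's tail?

If this result misled me, where would the error hide? I would suspect the single hairpin. Western blots and RT-PCR show that eRF3a fell, but not that nothing else did, and a non-silencing hairpin cannot reproduce sequence-specific off-target effects.

To explain the pattern, though, an unintended target would have to block MYC shortening while sparing five other mRNAs, which argues against general damage to deadenylation. A hit on a MYC-selective decay factor is possible, but it requires a coincidence. The intended target already supplies a mechanism, since eRF3a binds poly(A)-binding protein and links termination to deadenylase access. I think that explanation is considerably likelier.

I also wonder whether poor termination makes ribosomes queue, moving young, long-tailed transcripts into heavier fractions. Redistribution alone should leave the short-tailed molecules somewhere in the gradient, yet tails stay long throughout, so it fits poorly.

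I would conclude that MYC's tail shortening in polysomes very probably depends on eRF3a, with some selectivity for this mRNA. That supports translation-coupled deadenylation, although it doesn't establish that termination itself is the trigger, or measure a shortening rate. Rescue with hairpin-resistant eRF3a would secure the attribution, and I would expect it to restore shortening.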